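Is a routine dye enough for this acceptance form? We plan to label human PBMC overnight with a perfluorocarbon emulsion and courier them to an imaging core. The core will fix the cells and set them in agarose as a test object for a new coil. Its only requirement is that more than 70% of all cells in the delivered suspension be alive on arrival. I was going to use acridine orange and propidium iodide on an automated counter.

Yes, that stain answers the question on the form.

Viability becomes misleading when people take it as evidence that every cell type came through labeling. Under one overnight perfluorocarbon protocol involving transport, the CD11b+CD14+ share of human PBMC reads about tenfold lower than in unlabeled cultures, with little difference in overall viability. Someone who needed a particular number of monocytes would have to count them separately.

Your core, however, asks only what proportion of the delivered cells are alive. That is a property of the suspension as a whole, and your dye measures it directly, whichever lineages are present. Nothing about the coil test depends on monocytes.

When the tube arrives, resuspend the cells gently, take an aliquot before fixation, and mix it with the dyes as the manufacturer directs. Count at least a few hundred nucleated cells. Divide the live count by the sum of the live and dead counts, and multiply by 100. If the answer exceeds 70%, enter it on the form and hand over the cells.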